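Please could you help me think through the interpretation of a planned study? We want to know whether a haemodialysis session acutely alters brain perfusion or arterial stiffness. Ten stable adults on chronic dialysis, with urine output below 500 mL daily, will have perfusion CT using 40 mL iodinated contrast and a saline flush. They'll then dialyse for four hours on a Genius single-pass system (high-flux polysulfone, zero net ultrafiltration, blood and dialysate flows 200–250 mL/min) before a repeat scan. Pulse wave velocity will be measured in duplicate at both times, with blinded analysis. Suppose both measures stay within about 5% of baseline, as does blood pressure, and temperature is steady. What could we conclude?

I'd first check whether zero ultrafiltration really means steady volume, since your patients excrete little of what goes in. Contrast and flush add roughly 80–100 mL, and the contrast may briefly draw a few tens of millilitres out of cells. Priming and rinse-back could add a few hundred more if not offset, while breath, skin and urine remove perhaps 150–250 mL. Genius returns spent dialysate to the same closed, rigid tank, so there is little room for hidden imbalance. The net change is probably a few hundred millilitres at most, partly leaving the circulation, against the two or three litres often removed in routine dialysis. To mislead you, it would have to cancel substantial effects on both measures while leaving blood pressure steady, which is unlikely. Weighing before and after will document it.

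The iodine also needs following. After its first pass through the brain, it spreads through extracellular fluid, and with little renal clearance, its main exit is the dialyser. Four hours of high-flux treatment should remove roughly 70–80%. The remainder contributes a small, steady background that is subtracted using the second scan's pre-bolus images, so it should barely affect the flow calculated from the fresh bolus.

You could reasonably conclude that, in stable patients, this form of dialysis without net fluid removal produces no substantial change in brain perfusion or pulse wave velocity by the end of the session. Report the confidence intervals on the paired changes to show what size of effect ten patients exclude. The conclusion doesn't extend to transient changes during treatment or to sessions with ultrafiltration.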